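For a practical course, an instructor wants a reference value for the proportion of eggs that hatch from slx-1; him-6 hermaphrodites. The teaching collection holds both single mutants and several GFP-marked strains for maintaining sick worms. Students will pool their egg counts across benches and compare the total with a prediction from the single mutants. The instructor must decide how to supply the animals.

Supply first-generation non-green daughters of slx-1/hT2; him-6 mothers. Each egg hatches with probability p(genotype, parental stock), so pooled hatched/laid counts converge on that stock's value. Pooling shrinks sampling error but cannot remove the stock's influence, which can persist after the balancer is lost. With him-6/nT1 parents, expect apparent total lethality; with hT2, expect a sixth or so to hatch. The cause is unknown and comparisons are few, so check survival by propagating and genotyping unbalanced homozygotes. Attribute a zero to genotype only after a different balancer confirms it.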